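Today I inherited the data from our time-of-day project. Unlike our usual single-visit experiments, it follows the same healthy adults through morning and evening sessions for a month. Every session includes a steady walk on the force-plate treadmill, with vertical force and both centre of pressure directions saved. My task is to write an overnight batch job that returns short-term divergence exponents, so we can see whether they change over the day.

Hard-coding one fitting interval would be easy, but repeated visits will not average away a badly placed window. I expect the steep phase to last around 0.5–0.75 stride in vertical force, 1.5–2 strides in mediolateral pressure position, and longer in anteroposterior position. A stride would run past the first and cut off the other two. Setting intervals by period fails too, as the anteroposterior trace cycles each step and still saturates last.

Before launching the batch, I will plot mean log neighbour separation, y, from equal-length stride records and choose horizons that reach each plateau. That also checks my expected timings, which rest on limited visual evidence.

The code will compute R = max(y) − y(0), find the earliest samples reaching y(0) + 0.1R and y(0) + 0.9R, and return the least-squares slope between them, per stride. It will save overlays so I can flag curves dominated by a slow rise, where this approach breaks down.

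I will perturb the thresholds and horizons before believing any evening effect. I will save stride-window slopes too, since better repeatability is something I would have to test.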